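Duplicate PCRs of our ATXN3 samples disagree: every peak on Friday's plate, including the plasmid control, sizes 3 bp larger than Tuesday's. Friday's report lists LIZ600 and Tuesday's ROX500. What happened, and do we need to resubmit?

You shouldn't need to resubmit. The change of size standard almost certainly explains the shift, because ROX500 and LIZ600 fragments migrate differently and give different apparent sizes for the same product. Your plasmid moving by the same amount shows that the difference is technical.

Since 3 bp looks like one CAG, calculate repeat numbers against the plasmid on each plate, using its sequence-verified length. The duplicates should then agree.

If any still differ, or an allele lies at a classification boundary, ask us to rerun the remaining PCR products together with one standard. Keep any leftovers frozen and dark until then, and specify the same standard on future submissions.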